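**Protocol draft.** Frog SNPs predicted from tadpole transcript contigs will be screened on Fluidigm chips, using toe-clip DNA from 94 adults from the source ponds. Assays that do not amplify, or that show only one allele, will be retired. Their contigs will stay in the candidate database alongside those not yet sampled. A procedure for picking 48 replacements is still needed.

**Comments.** Retirement covers both an inconclusive test and a contradicted prediction. Only the latter gives much reason to doubt other claims with the same origin.

Non-amplification is probably specific to the primer positions. A missing allele probably implicates reads that extend across other candidates, so indiscriminate replacement may refill the chip with invariant loci.

For fish EST markers, monomorphism carries over strongly and failure very little. Failed and untried contigs both yield about half again as much as monomorphic ones. Support is limited, so verify this in frogs.

1. Enter the reason for each retirement.
2. Draw replacements equally from unsampled and non-amplifying contigs, using new primer sites.
3. Hold monomorphic contigs back, apart from a test batch.
4. Compare usable markers per assay by history, with binomial confidence intervals, before reordering.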